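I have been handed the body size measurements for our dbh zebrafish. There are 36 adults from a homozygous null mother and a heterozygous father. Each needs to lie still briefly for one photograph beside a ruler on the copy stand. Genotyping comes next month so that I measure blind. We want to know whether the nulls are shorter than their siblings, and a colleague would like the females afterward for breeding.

Ordinarily I would make up 0.16 mg/ml tricaine, but that concentration often kills adult dbh nulls. Swapping a blade for a camera does not remove the anesthetic exposure. This cross should give about eighteen nulls, and I cannot tell which they are. If I waited for trouble before diluting, I would already be losing the group I am supposed to measure.

So all 36 get 0.08 mg/ml, which nulls survive. For 250 ml, I need 0.08 × 250 / 4 = 5 ml of buffered 4 mg/ml stock and 245 ml of system water.

I will take them singly, photograph each once it is still and breathing regularly, and return it immediately to clean water. Slow induction is no reason to add stock. Any fish that stays active can recover while I ask our veterinarian about alternatives.

The dose comes from one laboratory's experience, so I will log recovery times, check tonight and tomorrow, and save any dead fish for genotyping. I should also tell my colleague to keep spare females, since nulls sometimes die around mating.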